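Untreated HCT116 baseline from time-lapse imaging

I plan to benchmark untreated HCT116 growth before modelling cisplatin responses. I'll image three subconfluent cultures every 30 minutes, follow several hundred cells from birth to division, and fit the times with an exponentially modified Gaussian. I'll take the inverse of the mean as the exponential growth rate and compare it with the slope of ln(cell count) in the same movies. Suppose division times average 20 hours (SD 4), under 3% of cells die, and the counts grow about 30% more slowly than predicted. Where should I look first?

Let's follow one cell. It is born, gets illuminated every half hour, perhaps drifts slightly in temperature, and divides about 20 hours later. Could imaging be slowing it? Possibly, but our division times and counts come from the same movies, so any slowing appears in both. Could it die or quietly arrest, and so never enter our timing data? Losing 3% per generation lowers the growth rate by only about 4%. To explain the whole gap, roughly one newborn in five would have to stop cycling, which is unlikely in healthy, subconfluent HCT116.

Now we watch it divide. One cell becomes two, so the population doubles in about 20 hours. But a rate of 1/20, or 0.050 per hour, describes an e-fold increase in that time. The slope of ln(count) should instead be ln(2)/20, or 0.035 per hour. That is 31% lower, which matches our shortfall.

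So we should look first at the formula, which is missing a factor of ln 2. We can use ln(2) divided by the mean, or solve the Euler–Lotka equation with the fitted distribution, requiring the average of 2 exp(−rT) over division times T to equal one. With an SD of 4 hours, that refinement adds only 1–2%. The cells are growing as their division times predict.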